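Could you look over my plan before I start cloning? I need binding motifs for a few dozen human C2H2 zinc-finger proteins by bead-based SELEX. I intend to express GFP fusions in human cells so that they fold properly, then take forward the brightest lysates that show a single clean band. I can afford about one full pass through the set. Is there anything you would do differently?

Spend that pass on protein made in wheat germ. Use an SP6 vector with N-terminal eGFP and 5 µL of coupled transcription-translation reaction for each selection cycle. About half your candidates should deliver, roughly triple what human lysate would give, and bacterial translation tends to do worse still. That margin isn't firmly established, so include a few matched constructs from both sources, some of them known binders. Carry forward everything that expresses, because bright, intact protein often selects nothing. Let reproducible motifs decide what worked, and save human cells for rescuing failures.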